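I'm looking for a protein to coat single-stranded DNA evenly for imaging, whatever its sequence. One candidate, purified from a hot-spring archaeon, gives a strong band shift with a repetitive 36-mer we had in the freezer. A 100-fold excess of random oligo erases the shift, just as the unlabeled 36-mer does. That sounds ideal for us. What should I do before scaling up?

First find out whether it really binds sequences equally. A hundredfold surplus allows much weaker DNA to erase a shift, so a selective protein that coats unevenly could pass your test. It might also bind your probe's complement far more tightly than the probe.

Use surface plasmon resonance to titrate protein over the 36-mer, its complement, their duplex and shuffled versions with the same length and composition. Compare the apparent dissociation constants. Similar values across the single strands would justify a coating pilot, although they speak only for the sequences tested.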